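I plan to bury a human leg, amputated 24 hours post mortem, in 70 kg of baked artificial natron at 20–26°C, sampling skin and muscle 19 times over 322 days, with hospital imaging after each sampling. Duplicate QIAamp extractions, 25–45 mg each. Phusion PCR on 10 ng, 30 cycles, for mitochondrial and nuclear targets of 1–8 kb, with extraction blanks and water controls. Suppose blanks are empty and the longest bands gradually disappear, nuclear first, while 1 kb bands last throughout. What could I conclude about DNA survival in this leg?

Natron draws water from tissue, suppressing microbes and nucleases, although slower chemical damage continues. PCR needs templates intact across the whole target, so accumulating lesions remove the longest products first. Mitochondrial targets start with hundreds to thousands of copies per cell, against two for nuclear targets.

Could repeated imaging cause the damage? Even 19 CT scans at roughly tens of milligrays each total about a gray at most. That produces on the order of one strand break per several million bases, far too few to affect 8 kb targets. MRI is non-ionising.

I could therefore conclude that DNA in this leg degraded progressively, yet amplifiable stretches of at least 1 kb survived 322 days in the sampled skin and muscle. Empty blanks and orderly, length-dependent loss support an endogenous source. Earlier nuclear failure fits the difference in copy number and need not mean faster decay. A vanished band means that intact templates fell below detection in 10 ng. Under these conditions, the leg retained DNA long enough for ordinary genotyping throughout.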